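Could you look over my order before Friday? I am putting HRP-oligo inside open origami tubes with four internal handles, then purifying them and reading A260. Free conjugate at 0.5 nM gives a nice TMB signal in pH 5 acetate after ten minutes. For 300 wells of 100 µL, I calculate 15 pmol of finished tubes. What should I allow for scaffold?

Make a small batch first, because A260 counts tubes whether or not they work. Tubes like yours can run about fivefold below free conjugate with oPD, and further below with TMB. Conversely, well-loaded closed cages can approach tenfold higher turnover with ABTS at pH 7.5. Findings conflict, and nobody has isolated why.

Test 0.05–20 nM tubes beside 0.5 nM conjugate in your acetate and TMB. Divide the initial rate per mole of tubes by that of conjugate to get r. Order 15/r pmol plus pilots and repeats, all divided by recovery.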